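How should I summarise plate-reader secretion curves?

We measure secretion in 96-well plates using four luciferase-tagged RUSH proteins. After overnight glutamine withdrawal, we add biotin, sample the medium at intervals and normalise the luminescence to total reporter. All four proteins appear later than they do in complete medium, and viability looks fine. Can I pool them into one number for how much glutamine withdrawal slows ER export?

Pooling would give you a tighter estimate of something that may not be export. Your clock starts when biotin enters the well, so it includes uptake and unhooking, just as it would on a microscope. If glutamine withdrawal slows either, all four curves shift together. Normalising to total reporter does not fix that.

Add wells expressing a luciferase cargo fused to self-aggregating mutant FKBP, and release it with 50 µM synthetic FKBP ligand. Then follow a native protein that needs no release. You could use pulse-chase labelling to time when an endogenous glycoprotein becomes Endo H resistant, or image how quickly knock-in tagged ERGIC-53 builds up in new peripheral puncta. An early readout also matters because secretion includes steps beyond the ER.

Compare complete medium, 2-hour withdrawal and overnight withdrawal, keeping each trigger in the matching medium. Calculate a deprived-to-fed ratio with a confidence interval for each assay across independent experiments.

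General slowing requires agreement between both release systems and the native protein. If only your original four lag, report a cargo- or assay-specific effect. Export can recover during long starvation, but the evidence is narrow, so rely on your own time course.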